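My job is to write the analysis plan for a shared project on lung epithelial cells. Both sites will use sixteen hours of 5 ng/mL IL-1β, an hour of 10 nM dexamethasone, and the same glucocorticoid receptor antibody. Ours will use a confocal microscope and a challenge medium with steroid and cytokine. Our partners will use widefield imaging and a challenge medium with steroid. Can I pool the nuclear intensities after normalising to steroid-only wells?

Pooling assumes that everyone is estimating one quantity. These protocols share a pretreatment, but only one keeps it going through the test. An effect under continuing stimulation and an effect after stimulation stops can be very different, however long the cells took to develop it, and normalising won't reconcile them.

Our wells will measure inhibition with IL-1β present, while our partners' wells will measure what remains after an hour without it. I expect about 70% of control from us and close to 100% from them. Equal contributions would average about 85%, which describes neither condition, and we'd probably blame the disagreement on the microscopes.

The particular fact to build around is that IL-1β takes about 30% off nuclear receptor only when prior exposure and exposure during the challenge are combined. Each alone gives no significant change, and the reason is unknown.

I'll ask our partners to include 5 ng/mL IL-1β in their challenge medium, and I'll record cytokine before and cytokine during as separate columns. Ideally both sites will run all four combinations, with identical medium changes. Then, on the normalised values from each independent experiment, I'll calculate (continuous − pretreatment only) − (co-treatment only − steroid only), where a negative value indicates more than additive inhibition. I'll pool across sites only within matching schedules.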